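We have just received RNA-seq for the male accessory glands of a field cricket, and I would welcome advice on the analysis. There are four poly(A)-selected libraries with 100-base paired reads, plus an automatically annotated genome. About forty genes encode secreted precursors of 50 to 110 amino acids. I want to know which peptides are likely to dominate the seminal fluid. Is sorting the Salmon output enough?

Your libraries were made by fragmenting RNA, so each gene's total includes pieces of its untranslated ends. With precursors this small, a long, heavily covered 3′ UTR can dominate that total and give a scarce peptide a huge TPM. I would rank on the coding sequence (CDS).

Map to the genome with a splice-aware aligner and correct the forty gene models against the alignments. For every coding gene, calculate depth as bases aligned between start and stop codons divided by CDS length. Count mate overlaps once, apportion multimappers and pool inseparable paralogues. Divide by the library's summed depths, multiply by one million, and rank the four-library means.

Then open the coverage tracks for the front-runners and anything far from its Salmon rank. Check that the mature peptide is covered, and compare UTR-to-CDS depth with similarly long transcripts. If UTR reads caused the disagreement, keep the CDS rank.

Evidence for this adjustment is limited, and RNA cannot show peptide processing or stability, so seek confirmation by mass spectrometry of the fluid.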